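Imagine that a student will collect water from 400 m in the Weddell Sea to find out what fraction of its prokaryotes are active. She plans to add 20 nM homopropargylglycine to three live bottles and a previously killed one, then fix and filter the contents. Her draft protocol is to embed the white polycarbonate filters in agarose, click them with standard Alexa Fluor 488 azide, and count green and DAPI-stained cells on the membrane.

Question 1. Which choice will most distort her answer?

The standard azide will. It detects about half as many active Southern Ocean cells as picolyl azide with copper protectant, making the community look far less active than it is. Doubling her azide or copper offers no clear improvement.

Question 2. How should she run the reaction?

She should use the full picolyl kit, giving wedges 300 µl of mixture with 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper) for 30 minutes in the dark at room temperature. The wedges should be unembedded, because agarose applied beforehand doubles background in aged seawater.

Question 3. Where and how should she count?

She should count on glass, where background is roughly threefold lower. She dries each wedge, cells downward, onto a slide coated with 3% gelatine, peels it off and checks recovery against a count made before transfer. Keeping exposure fixed, she scores at least 800 cells per replicate against a threshold that under 2% of killed cells exceed.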